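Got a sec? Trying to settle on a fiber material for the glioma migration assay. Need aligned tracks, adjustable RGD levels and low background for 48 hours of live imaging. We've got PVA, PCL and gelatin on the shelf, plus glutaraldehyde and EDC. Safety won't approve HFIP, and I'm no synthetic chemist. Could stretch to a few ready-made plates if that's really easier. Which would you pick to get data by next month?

I'd buy aligned PCL plates with thin, imaging-grade bottoms. PCL needs no crosslinking, whereas glutaraldehyde makes gelatin, and often PVA, fluoresce. Gelatin also brings its own RGD.

Wet with 70% ethanol, rinse, and coat overnight at 4°C with purchased RGD-BSA conjugate. Mix it with plain BSA at 0, 10, 30 and 100%, keeping total protein at 20 µg/mL, then block with 1% BSA. Use serum-free or low-serum medium so serum proteins don't mask the differences.

PCL scatters light, so choose sparse fibers and track fluorescent nuclei every 15 minutes. Pilot one full 48-hour run first.

If delivery is slow and you have a rotating collector, spin 12% PCL in 3:1 chloroform/methanol onto coverslips, subject to safety approval, and secure the edges with medical-grade silicone.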